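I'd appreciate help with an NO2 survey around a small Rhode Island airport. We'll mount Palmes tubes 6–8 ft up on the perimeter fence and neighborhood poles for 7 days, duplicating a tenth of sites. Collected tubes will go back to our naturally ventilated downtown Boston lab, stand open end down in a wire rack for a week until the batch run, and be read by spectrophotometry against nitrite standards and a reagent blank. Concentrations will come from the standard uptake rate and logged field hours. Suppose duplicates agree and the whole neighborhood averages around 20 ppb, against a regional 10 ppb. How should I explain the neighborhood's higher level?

You shouldn't attribute that excess to the neighborhood or the airport, because the week in your lab could account for all of it. As described, the tubes stand open, and a Palmes tube keeps sampling until it is capped.

NO2 diffuses up the tube and is trapped on the triethanolamine-coated mesh. Pointing the opening downward keeps out rain and dust, but it is the normal sampling position, and a wire rack leaves it exposed. Your tubes would collect for fourteen days while you divide by seven.

Brief exposure during handling would hardly matter, but here storage lasts as long as deployment, so each ppb in the lab adds about one ppb to the result. A naturally ventilated room in downtown Boston could plausibly average roughly 5–15 ppb. A true neighborhood level of 10 ppb plus a lab level of 10 would give exactly your 20. The error can only push the readings upward.

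Neither of your checks would reveal this. Duplicates share the same rack, so they will agree while both read high, and the reagent blank measures nitrite in your solutions without ever sampling the room. Differences between sites stored together should largely survive, since each tube gains about the same amount, but the absolute levels and the regional comparison will not.

Cap each tube at collection, record the time, and keep it bagged and refrigerated until analysis. Carry capped field blanks through the same journey and storage, and place a few tubes beside a regional reference monitor to check your uptake rate. If tubes have already been stored open, exposing fresh ones in that rack for a week will give a rough correction, but lab levels vary from week to week, so repeating the survey is the sound fix. Only an excess that remains with capped tubes needs a local explanation.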